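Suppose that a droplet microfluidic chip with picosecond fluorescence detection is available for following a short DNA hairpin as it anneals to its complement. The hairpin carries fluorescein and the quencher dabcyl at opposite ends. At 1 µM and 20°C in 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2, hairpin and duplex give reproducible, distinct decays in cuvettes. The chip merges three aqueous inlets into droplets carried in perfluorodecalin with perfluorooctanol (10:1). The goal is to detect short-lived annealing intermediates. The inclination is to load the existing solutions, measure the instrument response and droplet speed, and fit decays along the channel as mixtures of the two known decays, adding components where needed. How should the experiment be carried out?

An extra decay component would indicate an intermediate only if hairpin and duplex keep their cuvette decays throughout the journey. Would they? The buffer is the same, but each molecule now repeatedly passes an oil boundary as the droplet circulates internally.

Is there enough boundary to matter? Taking an illustrative radius of 25 µm, the volume per unit surface is about 8 µm. At 1 µM there are 600 molecules per cubic micrometre, so adsorbing every hairpin would require only 5,000 per square micrometre, leaving 200 square nanometres each. The surface could therefore hold much of the sample. With a diffusion coefficient near 100 square micrometres per second, molecules cover the outer ten micrometres in about half a second. Would they stick? Dabcyl is hydrophobic, and perfluorooctanol offers only a small hydroxyl head, with no polymer layer to keep labels away. Adsorption could alter quenching or open the stem, producing a new lifetime that grows with distance, just as an intermediate might.

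Could the contents escape instead, or the pH drift? Highly charged DNA will not dissolve in fluorocarbon, and 25 mM Tris should absorb trace acid. Bleaching also seems minor, since each droplet crosses the beam only briefly.

Will enough annealing happen? Even at a million per molar per second, micromolar strands need about a second. A stable hairpin in this little salt could take minutes or longer, leaving surface changes to dominate the observed signal.

I would not yet interpret added components as intermediates. Adsorption is a credible risk, though I cannot be sure of its size. I would first run hairpin alone and preformed duplex alone along the whole channel, switching to a PEG-based fluorosurfactant if their decays drift or differ from the cuvette values. I would also time annealing in a cuvette and match the residence time to it. Once both references stay constant, I would fit the reacting droplets against them, treating components unique to the mixture as candidate intermediates.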